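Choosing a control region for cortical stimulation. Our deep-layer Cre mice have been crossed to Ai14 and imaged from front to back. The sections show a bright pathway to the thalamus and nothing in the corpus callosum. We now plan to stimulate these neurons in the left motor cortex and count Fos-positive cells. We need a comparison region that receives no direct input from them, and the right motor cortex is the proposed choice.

Ai14 images come from modest labeling of cells in both hemispheres. Bundled axons stand out, scattered ones can vanish, and incoming branches blend with local ones. The bright thalamic pathway therefore cannot qualify the right cortex as a control. Trace first.

1. Inject AAV2-CAG-Flex-ArchT-GFP into left motor cortex, starting at 200 nL, and wait three to four weeks. Strong, one-sided membrane labeling makes fine incoming axons recognizable.
2. Include large injections and neighboring areas you might stimulate, because small injections can miss crossing fibers and areas differ.
3. Confirm that green cell bodies are red and confined to the intended layer and side, so that the axons are attributable.
4. Search serial sections of right motor cortex as well as the callosum, because branches may be visible when their crossing is not.
5. If green branches appear, choose another control and screen it likewise. Otherwise, proceed and record the areas and injection sizes tested.

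Evidence for such misses comes from one line, so their frequency is unknown. These steps test ours.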